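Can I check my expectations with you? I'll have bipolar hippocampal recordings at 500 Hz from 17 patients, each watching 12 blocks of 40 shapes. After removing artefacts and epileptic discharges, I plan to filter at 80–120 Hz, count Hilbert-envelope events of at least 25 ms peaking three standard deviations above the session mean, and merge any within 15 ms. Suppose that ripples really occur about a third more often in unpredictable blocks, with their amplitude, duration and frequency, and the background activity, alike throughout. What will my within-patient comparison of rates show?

Let me check the scales. Sampling at 500 Hz gives four to six points per cycle, which is adequate. At roughly 0.1–0.5 ripples per second, each lasting about 50 ms, ripples occupy a few percent of the recording at most, so merging will rarely join separate events and counts won't saturate.

Could the detector itself create the difference? Its settings certainly determine which events count, but a spurious effect needs something detectable to differ between conditions. With matching ripple properties and background, and one session-wide threshold, it should capture the same fraction in both.

That leaves false detections, which add equally to both rates. If the envelope must stay above threshold for 25 ms, I roughly estimate 0.01–0.02 noise events per second. Against real rates of 0.20 and 0.27, that trims a 33% increase to about 30%. Measuring duration at a lower boundary admits more noise, but even false events as frequent as baseline ripples would leave a 17% increase.

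I expect your comparison to show higher rates in unpredictable blocks, by a third or somewhat less. With perhaps a hundred or more events per condition per patient, some individuals may reverse by chance, but the group should show the increase.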